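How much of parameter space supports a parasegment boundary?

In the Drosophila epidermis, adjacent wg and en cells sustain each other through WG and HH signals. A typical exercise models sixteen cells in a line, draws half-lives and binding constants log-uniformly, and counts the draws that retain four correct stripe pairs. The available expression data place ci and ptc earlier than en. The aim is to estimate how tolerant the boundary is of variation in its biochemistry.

The customary start seeds the stripes and zeroes everything else, which removes regulators the embryo already has. Until the repressor CN appears, WG can drive extra cells into a lasting en state. The count can consequently come out several times lower, and sprinkling slight noise on the zeros will not reveal the bias.

The remedy is to calculate a background for each draw. Treat ci, CI, CN, ptc and PTC as a one-cell system lacking EN and HH. Equate production and loss for all five, and solve by root finding from several guesses, since forward integration may oscillate. Place the solution in all twelve cells outside the en stripes, leaving these species at zero in the other four. Finally, set wg and WG to 1 in each wg cell and en and EN to 1 just posterior to it. Other species remain at zero.

The size of the effect is known only for one model and will vary with equations and ranges. Score identical draws from both starts and state both results, noting that the calculated background is approximate and lies closer to the target.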